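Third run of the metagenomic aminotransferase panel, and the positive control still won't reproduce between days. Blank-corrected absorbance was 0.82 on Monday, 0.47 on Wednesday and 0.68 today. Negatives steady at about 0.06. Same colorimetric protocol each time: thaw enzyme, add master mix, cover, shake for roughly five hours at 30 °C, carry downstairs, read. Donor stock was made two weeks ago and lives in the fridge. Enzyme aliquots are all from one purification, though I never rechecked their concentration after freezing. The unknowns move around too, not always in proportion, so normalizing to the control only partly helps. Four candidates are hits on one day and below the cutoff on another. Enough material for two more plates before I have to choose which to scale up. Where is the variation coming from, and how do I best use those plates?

My best bet is the endpoint readout, especially if your donor is nitrophenylethylamine or xylylenediamine. Both give colored precipitates, so absorbance depends on how the solid settles during shaking and the trip downstairs. That would explain steady negatives alongside positives that move out of proportion. Loose timing and evaporation add to it.

Next comes enzyme handling, since each protein tolerates freezing and thawing differently. Thaw on ice, mix, spin, measure the soluble protein and include 0.1 to 1 mM PLP. Donor decay is less likely to be the main cause because the signal rebounded today, but make it fresh anyway.

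Before spending anything, look for specks in today's plate, if you still have it. Read it, resuspend by pipette and read again. A shift approaching your daily differences implicates the readout. Check your old replicates too: scatter within a plate suggests particles, while tight replicates that shift between days suggest aliquots or timing.

If the donor is nitrophenylethylamine, seal with clear adhesive PCR film and shake upside down throughout the reaction, so the solid collects on the adhesive as a transparent, measurable layer. Read upright through that same film at 440 nm, averaging nine positions per well and staying below 1 mM product. Check leakage and reproducibility in a few control wells first. For other donors, or if that fails, try dissolving a few spent wells with a fixed excess of DMSO, and adopt that step if the readings stabilize.

On plate one, run the four borderline candidates, any consistent hits and the negatives in scattered triplicates, with buffer in the edge wells. Add three separate control aliquots, each with old and fresh donor, to separate those two effects. Include the control at half loading to check that the signal follows activity. Seal firmly and stop at exactly five hours. Quench a sample of each reaction and save it for HPLC or GC, straight after reading if you use the film, or before adding DMSO otherwise.

Use plate two to repeat the candidates on another day with fresh aliquots, new positions and whichever fixes helped. Choose by rank across both plates, since candidates near a cutoff will cross it even in a good assay.

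If the ranks still disagree, let product formation in the saved samples decide. Either way, confirm your favorites at 1 mL with the donor you intend to use at scale.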